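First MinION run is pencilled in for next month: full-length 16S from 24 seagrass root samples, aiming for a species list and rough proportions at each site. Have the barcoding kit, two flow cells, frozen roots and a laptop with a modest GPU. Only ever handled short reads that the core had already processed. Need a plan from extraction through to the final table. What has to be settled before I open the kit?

Settle two things first: how much host DNA you'll amplify, and where the controls go. Plastid and mitochondrial 16S can swamp root libraries, and 24 samples fill a 24-barcode kit. I'd run two batches of twelve, one per flow cell, each with an extraction blank, a PCR blank and a mock community, and with sites mixed across batches.

Decide whether you want surface bacteria too. If so, just rinse off sediment with sterile seawater. Grind 50 to 100 mg of root, extract with a soil kit such as PowerSoil Pro, and quantify by Qubit. Test a few extracts now with ordinary full-length 16S primers, diluting tenfold if they fail, since root phenolics inhibit PCR. Have your core sequence a few to estimate the host fraction. Moderate contamination only costs depth, but above roughly 80% I'd try PNA blockers, checked against your seagrass's sequences.

Confirm that the kit and flow cell chemistries match, and that you have the polymerase and other reagents the protocol requires. Check the pore counts on the flow cells while they're under warranty. Use about 10 ng of DNA and 25 cycles, check for a 1.5 kb band, clean up and pool equally. Aim for 50,000 bacterial reads per sample, usually achievable within a day unless host reads dominate.

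Your laptop may not keep up with accurate basecalling, so use fast mode for monitoring, save the POD5 files, and redo basecalling and demultiplexing with Dorado's super-accuracy model, on a borrowed GPU if necessary. Allow a few hundred gigabytes of disk, disable sleep, and rehearse on public data.

Trim primers, keep reads of about 1,200 to 1,800 bases above Q10, and estimate proportions with Emu, using SILVA so organelles are recognised. EPI2ME's 16S workflow is easier if you prefer a graphical interface. Remove organelles, check the controls, recalculate proportions and average by site. Many seagrass bacteria are undescribed, so expect a dependable genus table with tentative species names.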